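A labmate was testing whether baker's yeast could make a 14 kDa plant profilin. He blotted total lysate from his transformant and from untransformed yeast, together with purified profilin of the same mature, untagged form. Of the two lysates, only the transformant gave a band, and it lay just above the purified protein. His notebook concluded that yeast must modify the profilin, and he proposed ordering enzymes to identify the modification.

That conclusion is premature, because an unchanged small protein can run high merely through being loaded with lysate. His original blot needed a lane of purified profilin stirred into untransformed lysate ahead of the sample buffer. He should repeat his three lanes with that fourth one beside the transformant, at matching cell load and similar signal. If those two bands align and plain yeast stays blank, the offset gives no reason to invoke modification. Whether yeast lysate slows profilin is untested here, and comparing profilin with and without it will tell him.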